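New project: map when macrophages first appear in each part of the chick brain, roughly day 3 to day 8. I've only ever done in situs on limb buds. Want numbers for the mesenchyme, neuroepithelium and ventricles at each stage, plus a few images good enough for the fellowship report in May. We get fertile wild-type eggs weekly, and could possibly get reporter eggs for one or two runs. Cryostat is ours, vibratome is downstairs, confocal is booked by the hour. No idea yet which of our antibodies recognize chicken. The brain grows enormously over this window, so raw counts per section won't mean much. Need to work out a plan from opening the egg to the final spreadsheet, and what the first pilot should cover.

I'd count mesenchyme and neuroepithelium on serial cryosections of wild-type heads, let the pilot decide the method for ventricles, and save reporter eggs for validation and pictures.

1. Pilot markers first, using three embryos each at days 4 and 8, with spleen as a positive control. Try chicken CD45, KUL01 and anti-chicken CSF1R, comparing short and overnight fixation. KUL01 may miss early cells, and CD45 labels other leukocytes. If antibodies fail, use your in situ skills on CSF1R.

2. Incubate at 38°C and collect five or six embryos daily, staging by Hamburger and Hamilton. Set half again as many eggs as you need.

3. Fix whole heads in 4% PFA at 4°C, starting with two hours for the youngest and overnight for the oldest. Sink in 30% sucrose and embed in gelatin and sucrose to support the ventricles.

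4. Cut 20 µm serial sections, sampling about ten evenly spaced levels per region. Check every section around first appearance, since sparse sampling misses rare cells.

5. In mouse embryos, macrophages on the ventricular surface detach from cryosections, and chick may be similar. Once a marker works, compare with confocal stacks of 500 µm vibratome slices, each re-embedded in agarose before staining to hold the cells. If these retain more, use them for ventricle counts per surface area.

6. Image cryosections by widefield if available and count nucleated cells in QuPath, excluding those inside vessels. Keep an unstained control, because red cells autofluoresce.

7. Give each section and compartment a spreadsheet row with embryo, stage, region, count, area, thickness and sampling interval. Report densities and estimated totals per embryo, since growth can dilute a rising population.

Request CSF1R reporter eggs now, and book the confocal for March.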